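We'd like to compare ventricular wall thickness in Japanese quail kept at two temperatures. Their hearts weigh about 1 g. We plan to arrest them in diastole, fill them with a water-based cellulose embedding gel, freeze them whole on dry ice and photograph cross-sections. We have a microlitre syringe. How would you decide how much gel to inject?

Choose it for what the chamber must survive afterwards. Enclosed water expands on freezing, and tissue that is freezing with it has little stretch left, so living capacity can be a poor guide.

Your gel could thus split the slender right ventricular wall and leave it unmeasurable. That is probably why O.C.T. can rupture junglefowl and tinamou hearts at just one predicted stroke volume. With your species and gel, it is a suspicion to test.

Start from what works in those birds, which is half the predicted stroke volume. Calculate 0.5 × 0.175 × M^1.05 mL, with heart mass M in grams, giving about 88 microlitres per ventricle. Freeze a few spares on dry ice and section them. Use less if the right wall tears, and check for leaks before topping up collapsed cavities. Then fill both groups to the same fraction.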